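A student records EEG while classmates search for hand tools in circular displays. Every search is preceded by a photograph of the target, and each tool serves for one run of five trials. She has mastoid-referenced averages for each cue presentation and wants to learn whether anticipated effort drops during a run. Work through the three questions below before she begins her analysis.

1. Would rising late voltage show increasing effort?

No. Photographs can evoke a negative slow wave that lessens with repetition. Mistaking it for a late positive component reverses the conclusion.

2. How can she distinguish them?

She should pool presentations, inspect Fz, Cz and Pz, and map 475–700 ms. Centroparietal positivity suggests the positive component. Sustained frontocentral negativity suggests the slow wave, although that label remains tentative.

3. How should she score the negativity?

She should average signed Cz voltage across that window for each presentation, measuring the earlier N2 (200–250 ms) and N400 (350–450 ms) separately.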